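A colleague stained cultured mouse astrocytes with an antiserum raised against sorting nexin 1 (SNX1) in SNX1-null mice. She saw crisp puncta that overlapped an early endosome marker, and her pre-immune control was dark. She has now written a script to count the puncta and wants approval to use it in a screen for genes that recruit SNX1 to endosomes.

First blot these astrocytes for SNX1 and its paralogs, especially SNX2, beside purified standards and an SNX1-rich tissue. If SNX1 is scarce and a recognized paralog is abundant, the screen may well track the wrong protein. Knockout mice can make antibodies against paralogs they still express. SNX2 also occupies endosomes, and pre-immune serum predates any antibodies induced by immunization, so neither control settles the matter. Approve the screen once the puncta are shown to vanish in matched SNX1-null astrocytes. If SNX1 is undetectable, screen in cells that express it.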